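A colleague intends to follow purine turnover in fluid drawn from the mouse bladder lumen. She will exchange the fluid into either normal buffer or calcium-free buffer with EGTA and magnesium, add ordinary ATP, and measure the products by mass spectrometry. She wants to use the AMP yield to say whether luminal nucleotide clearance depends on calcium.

AMP yield can conceal an inhibited step. With etheno substrates and soluble enzymes from the lamina propria side of distended mouse bladders, this calcium-free buffer accelerates ATP breakdown and slows ADP breakdown, yet ATP still yields roughly normal AMP. Findings vary among laboratories, and luminal fluid with unmodified nucleotides needs its own test. She should divide each sample four ways, giving ATP or ADP alone in each buffer at matched pH, and compare substrate loss at 0, 10 and 60 minutes. I recommend proceeding once the ADP reactions are added.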